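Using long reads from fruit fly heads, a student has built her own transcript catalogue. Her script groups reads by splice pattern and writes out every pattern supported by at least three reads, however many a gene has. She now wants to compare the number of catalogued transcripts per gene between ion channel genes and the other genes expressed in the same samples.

Suppose a gene has n qualifying transcripts. A pipeline that keeps at most c records min(n, c), so a count of c means "c or more" and needs separate treatment. Her script writes out every qualifying pattern, so it records n itself, and the loss from capping is zero.

She can therefore plot and average all the counts, including the largest. Because abundant transcripts reach three reads more easily, she should compare the groups with a permutation Wilcoxon test stratified by expression. The result describes the transcripts detected in her samples.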